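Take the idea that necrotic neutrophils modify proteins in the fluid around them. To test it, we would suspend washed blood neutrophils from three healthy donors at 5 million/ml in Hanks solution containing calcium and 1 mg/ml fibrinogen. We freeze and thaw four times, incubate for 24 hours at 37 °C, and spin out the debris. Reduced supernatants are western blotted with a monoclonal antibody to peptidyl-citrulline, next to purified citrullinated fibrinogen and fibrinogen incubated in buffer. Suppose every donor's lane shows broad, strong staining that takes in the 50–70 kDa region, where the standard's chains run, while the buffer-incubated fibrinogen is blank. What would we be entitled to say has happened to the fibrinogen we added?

An antibody to peptidyl-citrulline recognises the modified residue on many different proteins, so the only clue a blot gives to a protein's identity is its size. Freezing and thawing releases the neutrophils' peptidylarginine deiminases into calcium along with the rest of the cell contents, and these enzymes readily citrullinate the cells' own proteins. Spinning removes debris but leaves the soluble ones in our sample.

We therefore need to ask whether the cells could supply enough material to account for the staining. Washed neutrophils should carry very little fibrinogen compared with the 1 mg/ml we added, but their other proteins are a different matter. At roughly 50–100 pg per cell, they contribute about 0.25–0.5 mg/ml, which is ample for a strong western signal. Several likely substrates, including vimentin and its fragments, run in or near the 50–70 kDa region, and broad staining is just what we would expect from a citrullinated lysate. Released elastase and other proteases may also have cut the fibrinogen over 24 hours, so we cannot assume its chains still run there.

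Our controls do not separate these possibilities. The blank lane shows that fibrinogen does not become reactive in buffer, and the standard shows where intact modified chains would run. Agreement among donors would be expected either way.

We could say that the supernatants contain material that reacts as citrullinated protein, but we could not yet say that the added fibrinogen was citrullinated, plausible though that is. We would need to run identically treated cells without fibrinogen, and blot for total fibrinogen to see what survives. We would then immunoprecipitate the fibrinogen and probe it for citrulline, or use an antibody specific for citrullinated fibrinogen. Finding citrullinated fibrinogen peptides by mass spectrometry would settle the identity most directly.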